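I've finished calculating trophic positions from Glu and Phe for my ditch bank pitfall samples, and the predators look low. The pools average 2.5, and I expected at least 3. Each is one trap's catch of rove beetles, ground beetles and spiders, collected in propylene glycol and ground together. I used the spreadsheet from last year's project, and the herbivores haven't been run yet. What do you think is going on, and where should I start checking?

The pooling is my main suspect, because those animals won't all read as predators. Each result is weighted by how much protein each animal contributed, so one large seed-eating ground beetle, such as Harpalus or Amara, can swamp many small hunters. Some rove beetles aren't strict predators either. Spiders also pull the value down, because they appear to raise Glu minus Phe by only about 1.9‰ instead of 7.6‰ and so read about 0.75 too low. I wouldn't take 2.5 as evidence of omnivory yet.

Start with the spreadsheet, though, because it takes five minutes. For a food web based on C3 land plants, the usual equation is TP = (Glu − Phe + 8.4)/7.6 + 1. Work one sample by hand. The aquatic version subtracts 3.4 instead of adding 8.4, which lowers every result by 1.55. Correcting that would put you near 4, which is high but possible with detrital prey or insects emerging from the ditch. Check too that last year's calibration corrections haven't carried over.

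If the arithmetic holds, compare each pool with its catch list, if you kept one, to see whether low values follow beetles or spiders. Then run three to five samples each of spiders, strictly predatory beetles and seed eaters, from spare or fresh catches. For the spiders alone, count their own step separately with TP = 2 + (Glu − Phe + 8.4 − 1.9)/7.6, treating the 1.9 as approximate. Don't apply this to beetles or mixed pools. If only the seed eaters are then low, pooling explains it.

Put the herbivores and dominant plants in that same batch. Herbivores near 1.5 would mean that the whole scale is shifted, so check the standards and Phe peaks, then replace 8.4 with the Phe minus Glu difference measured in your plants.

Propylene glycol is the least likely cause, though decay in rain-diluted traps can matter. A few hand-caught, frozen beetles of the same species would test both. If you can't get more material, report the pools as averages for the mixed catch, noting that spiders probably bias them low, and next time sort and weigh before grinding.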